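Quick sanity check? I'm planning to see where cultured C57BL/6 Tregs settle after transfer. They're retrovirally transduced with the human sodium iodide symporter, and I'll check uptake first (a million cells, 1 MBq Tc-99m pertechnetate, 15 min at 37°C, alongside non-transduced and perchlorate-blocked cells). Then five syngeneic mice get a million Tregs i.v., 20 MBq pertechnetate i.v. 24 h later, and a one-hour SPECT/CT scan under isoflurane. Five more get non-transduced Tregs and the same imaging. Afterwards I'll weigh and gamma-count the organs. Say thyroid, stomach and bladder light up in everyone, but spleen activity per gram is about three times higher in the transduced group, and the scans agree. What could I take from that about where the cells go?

The symporter concentrates pertechnetate only in living cells with a sodium gradient, so excess signal marks viable transduced Tregs. Thyroid and stomach express it naturally, and the bladder reflects excretion. Could the radiation disturb the cells you're tracking? It would have to move or kill them within the hour or so of imaging, which is very unlikely at this dose, and they've already had 24 hours to settle before meeting any tracer.

With tissue background covered by your non-transduced group, a consistent threefold excess means that live transferred Tregs have accumulated in the spleen by 24 hours. It doesn't give their number or exclude smaller populations elsewhere.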